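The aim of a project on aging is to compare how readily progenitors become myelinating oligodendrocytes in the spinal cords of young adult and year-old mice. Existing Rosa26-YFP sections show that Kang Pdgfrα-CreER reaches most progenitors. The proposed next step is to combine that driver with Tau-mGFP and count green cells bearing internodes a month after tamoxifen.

The driver is getting a new reporter, so its validation does not carry over.

1. Visible GFP equals lineage signal plus any other labeling, and counting requires the second term to be small.
2. Kang with Tau-mGFP can label the CNS diffusely, even after a single dose. Therefore, change the driver to Rivers Pdgfrα-CreERT2. Since evidence is sparse, verify distinct cells on days 7 and 30.
3. Rivers marks only some progenitors, plus their descendants, so divide myelinating GFP-positive cells by all GFP-positive cells.
4. A subset may mislead, so confirm with EdU/CC1 counts in Kang mice without Tau-mGFP.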